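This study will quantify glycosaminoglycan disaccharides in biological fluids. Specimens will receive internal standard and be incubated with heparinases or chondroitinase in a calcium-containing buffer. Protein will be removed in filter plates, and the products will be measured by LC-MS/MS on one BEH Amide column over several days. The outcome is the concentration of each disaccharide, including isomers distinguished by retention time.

All completed digests, including calibrators and blanks, will be brought to 2.5 mM EDTA, using a stock volume of digest volume × 2.5 / (stock concentration in mM − 2.5). Earlier addition would deprive the enzymes of calcium. EDTA must exceed the combined calcium and magnesium from buffer and specimen.

Heating alone would end digestion but leave the column unprotected. BEH Amide separation reportedly declines rapidly without EDTA, and merging isomers can bias concentrations upward. Ultrafiltration cannot remove free calcium, the presumed cause.

Digests will then be heated at 95 °C for 10 minutes, centrifuged, passed through 30 kDa regenerated cellulose and mixed with an equal volume of acetonitrile. Polyethersulfone and polypropylene filter plates are excluded because they can release PEG-like contaminants.

Because the protective effect rests on one laboratory's unquantified observation, retention, peak width and isomer resolution will be charted in a pooled control. Suppression will be assessed with and without EDTA on a spare column. If it is substantial, EDTA will be lowered while remaining in excess. Each fluid will be validated separately.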